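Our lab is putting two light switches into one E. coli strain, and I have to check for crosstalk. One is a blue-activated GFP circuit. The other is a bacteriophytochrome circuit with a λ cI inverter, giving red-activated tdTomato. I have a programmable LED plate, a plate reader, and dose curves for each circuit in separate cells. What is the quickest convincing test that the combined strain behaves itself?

Most people would turn on tdTomato, look for a GFP drop from ribosome competition, and pass the strain if none appeared. That misses suppression in the starting condition. With red off, the inverter is making the most cI, which can lower a partner's expression without any designed connection. Turning red on may therefore raise both reporters.

Start by tabulating cI for every light combination, and tentatively predict lower GFP wherever it is high. Then read both reporters across a grid of both intensities, including zeros. Include red around 1–2 µW/cm², and watch for strong blue activating the phytochrome.

At a blue setting that gives good expression, calculate R = P(red on) / P(red off), where P is background-corrected GFP per OD. Values above one suggest repressor-associated suppression, and values below one suggest burden. Values near one can reflect independence or cancellation.

Finally, repeat with the same red sensor minus the inverter. A dependence that disappears implicates the inverter, but does not prove off-target DNA binding. This control also reverses the response and changes the load. The effect rests on one strain and is not universal, so rely on your own ratio.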